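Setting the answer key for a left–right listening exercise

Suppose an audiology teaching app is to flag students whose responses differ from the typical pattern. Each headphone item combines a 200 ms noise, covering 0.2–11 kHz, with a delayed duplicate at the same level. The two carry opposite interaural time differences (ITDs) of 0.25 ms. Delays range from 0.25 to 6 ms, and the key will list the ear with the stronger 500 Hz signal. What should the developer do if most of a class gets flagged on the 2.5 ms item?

Suspect the key. At that delay, people mostly hear the clearest image on the leading side, although the 500 Hz level is several decibels higher on the lagging side.

To diagnose the fault, plot both ears' gains over the full spectrum. With delay D and ITD magnitude T in seconds, these are 2|cos(πf(D+T))| on the lead side and 2|cos(πf(D−T))| on the lag side. At 2.5 ms, the stronger ear keeps swapping as frequency f increases. At 0.25 ms, the advantage stays with the lag, which is probably why people report that side.

To predict the direction for longer delays, pass each ear's summed signal through 64 gammatone filters from 0.2 to 1.5 kHz. Divide the interaural Hilbert phase difference by 2πf to obtain ITDs. Standardize each envelope's derivative over the overlap to get z, compute 1/(1+exp(−z)), and multiply the left and right weights. Read the shift of the weighted ITD histogram, averaged over bands and 100 noises. Without weighting, it centers near zero.

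Rewrite the key with the lag as typical at 0.25 ms and the lead as typical from about 0.5 to 6 ms.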